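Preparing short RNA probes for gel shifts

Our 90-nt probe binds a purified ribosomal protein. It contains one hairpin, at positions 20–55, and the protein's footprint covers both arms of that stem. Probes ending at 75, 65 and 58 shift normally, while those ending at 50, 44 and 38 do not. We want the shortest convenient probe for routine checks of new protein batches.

Failed truncations are misleading when leftovers of a dispensable structure disable a core located elsewhere, in which case deeper cuts may restore function. Here the only structure is the binding site itself, as the footprint shows. Binding disappears when cuts enter that site, so accept the ordinary boundary.

1. End the probe at 58. This is the shortest version that binds, and removing the rest of the hairpin would only discard more of the protein's contacts.

2. Try 5′ starts at 6, 12 and 17. These shorten the leader while preserving the stem.

3. Express the fraction bound as (probe − unrelated RNA)/(90-nt probe − unrelated RNA). Set the acceptance limit from replicate controls so that gel variation is not mistaken for lost binding.

4. Combine the latest acceptable start with the end at 58 and retest, because the flanks might substitute for each other.

5. Compete with unlabeled full-length RNA and with unrelated RNA. Only the former should compete efficiently, which confirms that the short probe reports the original interaction.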